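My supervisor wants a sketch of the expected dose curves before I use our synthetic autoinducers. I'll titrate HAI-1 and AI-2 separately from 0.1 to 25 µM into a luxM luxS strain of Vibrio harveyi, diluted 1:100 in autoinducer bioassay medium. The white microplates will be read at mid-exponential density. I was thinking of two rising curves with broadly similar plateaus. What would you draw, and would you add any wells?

Draw the curves far apart on a logarithmic light axis. Let AI-2 flatten above roughly 5 µM, and keep HAI-1 around a thousand times lower. Extra HAI-1 cannot close that gap, because it does nothing to stop the other, empty receptors from phosphorylating the relay they all use.

Your reading time is central to this prediction. The strain retains cqsA, yet little CAI-1 should have built up so soon after dilution. Strong overnight curves labelled "HAI-1 alone" may include its contribution.

Add vehicle wells and cross your two titrations, using D-HAI-1. Pay closest attention to 0.1 µM HAI-1 with 0.1–0.25 µM AI-2, where you can expect about twice the light of AI-2 alone. Divide blank-corrected light by optical density to get R. The combination is more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Tell your supervisor that reports are inconsistent and the CAI-1 account remains tentative. Check both by rereading the plate late and, if available, running a triple synthase mutant with and without CAI-1.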